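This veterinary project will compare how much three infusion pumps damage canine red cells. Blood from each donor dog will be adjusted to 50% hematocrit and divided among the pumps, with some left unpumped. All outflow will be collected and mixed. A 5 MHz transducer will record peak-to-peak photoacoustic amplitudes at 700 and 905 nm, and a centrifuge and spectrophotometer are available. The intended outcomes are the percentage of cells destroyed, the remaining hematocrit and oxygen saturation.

The primary measure will be each sample's apparent hemoglobin relative to unpumped blood from the same dog. Collecting all outflow conserves hemoglobin, but that does not guarantee constant amplitude. In concentrated suspensions, the near-infrared estimate falls by roughly one percent for each percent of cells lysed. We will therefore interpret it as a measure of intact cells. This behavior rests on limited work with human blood outside the body, so our standards must confirm it in canine blood.

1. We will measure each dog's reference hematocrit, H0, by centrifugation. Samples lacking a matched reference will receive no lysis estimate, because having fewer cells initially would resemble damage.
2. We will fully lyse and clarify part of the reference, then mix it with intact blood to make standards spanning 0–30% lysis.
3. All readings will use one geometry and will be normalized by incident fluence and gain.
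4. At both wavelengths we will solve P = εHb·a + εHbO2·b, using the extinction coefficients of deoxyhemoglobin and oxyhemoglobin. Apparent hemoglobin will be T = a + b, and saturation will be b/T.
5. Given the reference value T0, intact hematocrit will be H0·T/T0 and raw lysis will be 1 − T/T0.
6. We will fit raw against known lysis for each dog and invert that curve to correct pumped samples, since raw values can run ten points high or more with heavy damage.
7. An independent total hemoglobin assay will check that protein discarded with debris is not mimicking the effect. Spun and estimated hematocrits should agree within about 10% up to roughly 15% lysis.
8. Saturation will be verified separately. Lysis affects the ratio only slightly, but absolute values may read well below spectrophotometry.
9. Replicates will define the detection limit, as a few percent lysis may be invisible.

Pumps will be compared within each dog using corrected lysis. Values below the detection limit will be reported as unresolved.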